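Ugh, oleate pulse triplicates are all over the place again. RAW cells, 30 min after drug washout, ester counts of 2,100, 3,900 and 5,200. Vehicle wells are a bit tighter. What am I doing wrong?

My bet is uneven cell loss during washing, since vehicle wells scatter too, with washout differences on top.

1. RAW cells dislodge easily. Check wells under the microscope before and after washing, pipette down the wall, and try poly-D-lysine. Normalize to protein.
2. Counts may be changing steeply at 30 minutes, magnifying timing errors and drug carryover. ACAT inhibitors let cholesterol build up around the enzyme, so washout can release a burst of esterification above vehicle. Stagger wells and give each three identical warm washes with 0.5% BSA. To measure enzyme recovery itself, assay lysates in mixed micelles with excess cholesterol.
3. Extraction losses vary. Add labeled cholesteryl ester carrying the other isotope as a recovery standard.

If you still have the TLC plate, count the phospholipid and triglyceride bands. If they track the ester counts, blame cell number or extraction. If they're steady, blame washout. Should scatter persist, load with acetylated LDL (50 µg/mL overnight) for a stronger signal.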